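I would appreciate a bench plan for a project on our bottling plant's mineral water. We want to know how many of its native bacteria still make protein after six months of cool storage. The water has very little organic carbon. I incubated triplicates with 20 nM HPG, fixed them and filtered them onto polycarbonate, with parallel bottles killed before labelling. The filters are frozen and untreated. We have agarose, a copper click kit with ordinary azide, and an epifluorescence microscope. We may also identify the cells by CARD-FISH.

Months in carbon-poor water mean that even your active cells will probably be dim. Embedding, clicking with ordinary azide and viewing on the membrane would hide many of them. The most useful changes are to buy picolyl azide and to keep agarose away until after clicking.

1. Cut wedges from the untreated sample and control filters, reserving some for initial DAPI counts. Embedding now would roughly double background. Enzymatic permeabilisation appears unnecessary for the click.
2. Cover each wedge with 300 µl of fresh copper click mixture containing 5–10 µM Alexa Fluor 488 picolyl azide. Leave it for 30 minutes at room temperature in the dark. This azide chelates copper and reacts more efficiently. Your current one may reveal only half as many cells, even with extra dye or copper.
3. Rinse three times in about 20 ml of ultrapure water, then dry for 10 minutes at 37 °C.
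4. If you want CARD-FISH, now embed in 0.1% low-melting agarose, permeabilise and hybridise.
5. Place the wedge cell-side down on a slide thinly coated with 3% gelatine, let it dry and peel it off. Expect about a third of the membrane's background. Avoid freeze transfer, which can lose half the cells or more.
6. Stain with DAPI, compare recovery with your initial counts and inspect the peeled filter. Fragments can inflate totals by a tenth to a fifth.
7. Photograph at least 800 cells per replicate at a single exposure, starting near two seconds and checking saturation. Count HPG signals only where they coincide with DAPI, using a threshold that leaves under 2% of killed cells positive.
8. Report the positive percentage. For activity per cell, use mean grey value × signal area / incubation hours.

This advice rests on few seawater replicates, and the full combination with CARD-FISH is unvalidated. Try spare wedges first, checking that cells and signal survive each stage. If positives are scarce, examine background and chemistry before concluding that the bacteria are inactive.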